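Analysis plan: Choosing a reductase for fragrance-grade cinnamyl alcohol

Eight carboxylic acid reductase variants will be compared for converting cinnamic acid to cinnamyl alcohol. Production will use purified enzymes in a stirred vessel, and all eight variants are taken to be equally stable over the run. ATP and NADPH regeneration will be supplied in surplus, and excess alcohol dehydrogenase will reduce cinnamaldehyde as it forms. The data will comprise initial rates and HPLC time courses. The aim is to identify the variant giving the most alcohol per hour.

Variants will be ranked by rate. That criterion can fail in living producers, where a slower acid reductase can give more biomass and product, in all likelihood by sparing cells toxic aldehyde, or alternatively by conserving cofactors. This process has no cells to harm, its aldehyde is removed immediately, and its cofactors are replenished in excess. Neither route would penalize a fast enzyme, and equal stability means that an early lead will not be lost through faster inactivation.

1. Initial rates will be measured in triplicate at equal enzyme concentrations across a cinnamic acid series, with no-enzyme blanks subtracted.
2. Rates will be fitted to v = kcat[E][S]/(Km + [S]), where [E] and [S] are the enzyme and substrate concentrations. Residuals will be checked for poor fit.
3. Variants will be ordered by their rate over the substrate range used in production.
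4. The leading two will be run in the complete production mixture, with alcohol and remaining acid followed by HPLC.

No place will be reserved for a slow variant. The enzyme with the highest confirmed alcohol output per hour will be adopted.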